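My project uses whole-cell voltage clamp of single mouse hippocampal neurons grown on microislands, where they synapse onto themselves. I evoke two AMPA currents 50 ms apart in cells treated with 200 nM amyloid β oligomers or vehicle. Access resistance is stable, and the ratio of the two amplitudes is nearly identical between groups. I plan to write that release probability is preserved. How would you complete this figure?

Add an optical measurement before making that claim. Express a vesicular pHluorin reporter, stimulate both groups identically, and normalize the evoked signal to the total pool revealed by ammonium chloride. FM1-43 unloading would also work. Oligomers can boost release at lower concentrations and suppress it at higher ones, so find out where your cultures fall.

Even a perfect clamp reads glutamate through AMPA receptors. If amyloid has already desensitized some, the first stimulus may take less away from the second current, inflating the ratio just as greater release lowers it. This account has not been replicated, and findings conflict on whether desensitization depresses the ratio to begin with.

You can back up the imaging by blocking desensitization with 100 µM cyclothiazide in both groups, matching solvent and timing. Allow at least 10 minutes, collect pairs at intervals including 25 and 50 ms, and repeat 30 minutes into oligomers or vehicle. Follow other cells equally long without cyclothiazide, since it can affect release itself. Divide mean second amplitude by mean first amplitude. A lower ratio with a bigger first current supports increased release, but let imaging carry more weight.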